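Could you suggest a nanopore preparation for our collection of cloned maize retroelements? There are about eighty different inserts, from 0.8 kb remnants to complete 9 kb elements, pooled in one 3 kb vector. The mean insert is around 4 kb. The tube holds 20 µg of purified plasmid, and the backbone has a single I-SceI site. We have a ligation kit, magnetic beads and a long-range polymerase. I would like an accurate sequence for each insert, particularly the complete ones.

Linearize the pool and make an ordinary ligation library.

A size range like yours needs special handling when only tens to hundreds of target molecules are available. Those need about forty PCR cycles, and one continuous reaction may give too little usable product. The remedy there is to pre-amplify, add molecular identifiers, and run four ten-cycle rounds, with bead cleanup and a one-third transfer into fresh mix between rounds. You have eighty kinds of molecule, but 20 µg of them, which is far more than a library needs. Amplifying would only add errors and chimeras.

1. Digest 2 µg with I-SceI according to the supplier's instructions. Its long recognition site is very unlikely to occur in an insert.
2. Run a little beside uncut plasmid. The linear molecules should span roughly 4–12 kb.
3. Clean with 1.0× beads, pipette gently, and measure the concentration by fluorescence.
4. Convert mass to moles with fmol ≈ 1,515 × ng / mean length in bp. Including the vector, your mean is 7,000 bp, so 1 µg is about 216 fmol. Take the amount your kit specifies.
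5. Repair the ends, ligate adapters, and use a wash that retains your smallest plasmids.
6. Sequence to an average of a few hundred reads per clone, since pools are rarely even. Keep the length filter below 3.8 kb.
7. Trim the vector, cluster reads that span whole inserts, and build a consensus for each cluster. Inspect clusters for consistent differences, because related elements can collapse together.

Finally, compare the recovered inserts with your clone records. If some have thin coverage, sequence longer or prepare those clones individually.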